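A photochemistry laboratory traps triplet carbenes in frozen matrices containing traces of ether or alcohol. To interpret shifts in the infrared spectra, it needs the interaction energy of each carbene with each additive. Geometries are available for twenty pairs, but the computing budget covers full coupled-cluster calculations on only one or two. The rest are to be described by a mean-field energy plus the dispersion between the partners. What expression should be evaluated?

Take the mean-field interaction energy from unrestricted Hartree–Fock (UHF), and reserve quasi-restricted orbitals (QROs) for dispersion.

To see why, write each energy as a reference energy plus correlation. Subtracting the fragments from the complex leaves a reference difference, dispersion, nondispersive correlation and triples. HFLD assumes that the last two roughly cancel, giving

ΔE_int = E_ref(complex) − ΣE_ref(fragments) + E_disp.

Evaluating E_disp requires a restricted determinant, but nothing forces E_ref to share it. Because dispersion hardly changes with the orbitals, E_ref is the choice that matters. Reusing the QRO energy loses accuracy for aromatic radical cations with water, possibly because it omits spin polarization. For carbenes the references are comparable on average, so UHF remains the default. Its troubles in MP2 do not predict its behavior here.

1. Run UHF on the pair and on each fragment in the pair's full basis. Subtract to obtain the counterpoise-corrected term.
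2. Add the QRO dispersion. For high accuracy, use TightPNO with TCutPNO = 10⁻⁸ and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ. Do not extrapolate the pair natural orbital space, which converges unevenly. With delocalized carbenes, check that the virtual orbitals localize properly.
3. Compare ⟨S²⟩ for the carbene and the pair with the triplet value of 2. Only if contamination is strong should you also form QRO and restricted open-shell (ROHF) totals, which may then be better. A deviation of 0.2 is a warning based on little evidence.
4. Check a representative pair against canonical or DLPNO-CCSD(T), especially if the references disagree.
5. Test the assumed cancellation with a local energy decomposition of the DLPNO-CCSD(T) interaction energy. When correlation drives charge transfer, HFLD can underbind by several kcal/mol with any reference. If the nondispersive term is large, use DLPNO-CCSD(T) itself.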